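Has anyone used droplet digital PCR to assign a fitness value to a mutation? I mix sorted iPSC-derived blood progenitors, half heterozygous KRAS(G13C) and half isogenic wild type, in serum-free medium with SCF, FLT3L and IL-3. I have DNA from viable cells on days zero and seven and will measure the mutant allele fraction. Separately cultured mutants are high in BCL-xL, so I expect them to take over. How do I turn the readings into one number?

You need one number per medium. These mutants tend to survive and cycle better in SCF plus FLT3L, but yield fewer cells than wild type with IL-3. Sharing a well does not remove that dependence on cytokines. Nor does BCL-xL predict a takeover, since survivors can express it strongly while their population loses.

Split one starting mixture into SCF plus FLT3L, your present medium, and your present medium with TPO. For diploid heterozygous cells, the mutant cell fraction p is twice the mutant allele fraction. Calculate relative expansion as [p7 / (1 − p7)] / [p0 / (1 − p0)], using days seven and zero. See whether IL-3 moves it below one across independent differentiations.

Take bead counts too, because a rising share can hide a shrinking culture. Use parallel unmixed wells for EdU and Annexin V/7-AAD, keeping dying cells in the death analysis.

Results vary among laboratories, so treat this as a check of the direction in your coculture. Do not assume that the value transfers to primary marrow.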